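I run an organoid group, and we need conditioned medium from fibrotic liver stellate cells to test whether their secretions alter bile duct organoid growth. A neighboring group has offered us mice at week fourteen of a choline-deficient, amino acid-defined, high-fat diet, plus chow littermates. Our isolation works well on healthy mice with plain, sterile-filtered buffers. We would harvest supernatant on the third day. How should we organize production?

Normally you would rely on filtration and aseptic handling, but neither removes bacteria that arrive inside the organ. Livers on this diet can harbor them, probably from the intestine, and you could lose every diet batch while the chow batches stay clean.

1. Make the essential change first. Supplement the digestion, wash, gradient, staining and sorting solutions with 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin. Only the opening EGTA perfusion is exempt. Continue antibiotics in culture, as sterility is not assured.
2. Rehearse with one mouse per diet and a well of buffer alone, looking for bacteria daily. If only the diet culture grows them, follow up with liver 16S qPCR.
3. Perfuse 50 mL of collagenase I (375 U/mL) and dispase (2 U/mL) at 6 mL/min. Mince, then incubate for 25 minutes at 37°C.
4. Centrifuge at 600 g for 15 minutes and discard the fat. Wash with PBS, since Gey's solution can cost you cells, and run the Nycodenz gradient.
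5. Decide whose secretions you want. Despite the fibrosis, about a third of the cells will be enlarged and rich in droplets. They fluoresce green at 488 nm excitation as well as blue at 405 nm, so separate them with a green gate set against chow.
6. These cells are fragile, so use a 100 µm nozzle at 25 psi. View 561 nm side scatter linearly, favor the middle range, and confirm distinct droplets by microscopy.
7. Plate that day from a manual count, budgeting a couple of hundred thousand cells per liver.
8. Co-stain for desmin, CD45 and F4/80 without green labels. The cells appear stellate, but macrophages could contribute secretions.

The effects of these doses on extended culture are untested. Handle chow cells identically, and give control organoids unconditioned medium with matching antibiotics.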